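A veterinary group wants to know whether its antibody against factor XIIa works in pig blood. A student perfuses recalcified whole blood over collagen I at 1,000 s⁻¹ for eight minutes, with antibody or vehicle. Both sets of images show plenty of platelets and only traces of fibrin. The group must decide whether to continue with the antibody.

**1. Why does the usual choice of plain collagen fall short?**

It is meant to stop tissue factor (TF) from bypassing factor XIIa, but it yields so little fibrin that even a good antibody has almost nothing to remove. Immobilised TF raises fibrin formation while leaving it partly dependent on factor XIIa.

**2. What should the student run instead?**

She should coat paired collagen spots, overlay the downstream one with about 500 pM TF, and treat that as the main test. For each pig and spot, she calculates Δ = vehicle coverage − antibody coverage. She then reports Δ(with TF) − Δ(without TF), alongside baselines. A larger drop with TF is plausible and does not itself imply off-target activity.

**3. Can she assume this applies to pigs?**

She cannot, because support is limited and findings differ between laboratories. She should titrate TF until vehicle fibrin builds mainly between minutes four and eight, then check that corn trypsin inhibitor, a reference factor XIIa blocker, reduces it at 40 µg/mL. If it fails, she should adjust TF and confirm its activity in pigs before judging the antibody.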